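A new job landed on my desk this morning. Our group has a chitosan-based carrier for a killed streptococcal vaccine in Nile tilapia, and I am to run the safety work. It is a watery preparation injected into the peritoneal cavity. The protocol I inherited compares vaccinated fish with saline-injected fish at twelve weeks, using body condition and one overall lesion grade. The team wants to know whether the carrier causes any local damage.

That overall grade is the Speilberg score, built in salmon and driven by adhesions. It recognizes pigment only at 5–6. In rainbow trout, even bacterin without adjuvant can leave pigment where there are no adhesions. If tilapia do likewise, I could write down zeros while looking straight at a reaction. Here is what I need.

1. I'll use five groups: uninjected, buffer, antigen alone, antigen with carrier, and an oil-adjuvanted benchmark. Injection itself can cause pigment, so both controls matter.

2. I'll add a sampling at two or three weeks. Swelling and bacterin pigment may subside, while pigment from oil may build later.

3. I'll record distension on the intact fish, open the belly away from the injection site, and enter fluid and leftover vaccine separately. A fluid-filled fish can score low on every scale.

4. Most importantly, beside the Speilberg score I'll grade pigment and adhesions independently, with 0 for none, 1 for single, 2 for moderate and 3 for extensive. I'll check the fat beneath the puncture every time.

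5. I'll fix that site with its fat, plus anterior kidney, spleen, liver and heart, however normal they look. Hematoxylin and eosin will cover inflammation and necrosis, and martius scarlet blue will show fibrin in red.

6. I'll read slides against same-day controls, since fibrin, melanomacrophages, Mott cells and liver vacuolation occur without vaccination. Fibrin inside vessels would suggest thrombosis without proving that we caused it.

7. I'll compare groups on each score at each date with Kruskal–Wallis and Dunn's tests, and give affected/examined counts throughout.

8. I'll check K = 100 × weight (g) / fork length (cm)³ against the necropsies, because fluid can pass for good condition.

The trout evidence is slight, and the welfare cost of small spots is unknown. My own controls must establish what is normal for tilapia.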